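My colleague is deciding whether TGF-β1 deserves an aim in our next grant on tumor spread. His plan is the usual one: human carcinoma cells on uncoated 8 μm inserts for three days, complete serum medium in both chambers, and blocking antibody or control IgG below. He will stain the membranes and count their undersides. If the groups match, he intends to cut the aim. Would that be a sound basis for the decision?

No. In long assays with serum on both sides, human carcinoma cells cross and drop into the lower well. Blocking TGF-β1 raises the number on the floor, and can do so while the underside stays flat, so he could cut the aim despite a real effect.

He should keep the lower plate, remove the medium, fix with 70% ethanol, wash twice with PBS, and count eight random floor fields at 100×. Keep the aim in the draft until he has compared both floor and underside counts across three independent experiments.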